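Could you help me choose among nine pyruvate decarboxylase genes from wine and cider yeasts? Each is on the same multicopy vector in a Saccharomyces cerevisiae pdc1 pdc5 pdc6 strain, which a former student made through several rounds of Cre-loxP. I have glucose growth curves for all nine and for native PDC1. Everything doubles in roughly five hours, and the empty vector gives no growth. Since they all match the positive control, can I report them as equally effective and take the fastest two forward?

Your PDC1 control takes five hours to double, whereas healthy yeast on glucose usually needs two or less. Something besides decarboxylase may be capping growth, letting weak enzymes match strong ones. Repeated Cre-loxP can rearrange chromosomes even when every deletion checks out, so hold off on picking two.

Grow the original wild-type parent, the empty-vector host and the PDC1 rescue in your assay medium. Fit µ as the exponential-phase slope of ln(OD) against time, then divide the rescue's µ by the parent's. Plasmid burden and expression can explain some shortfall, so there is no fixed cutoff, but a ratio near one third with nine tied genes makes the host suspect.

If Cas9 editing is routine for you, start rebuilding now in a healthy parent. Delete PDC5 and PDC6, then PDC1 last, leaving THI3 intact. Maintain the strain on ethanol and glycerol, and cure the guide plasmids. Repeat the controls and retest all nine, because today's fastest two may be noise. If they still tie, assay activity in extracts.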